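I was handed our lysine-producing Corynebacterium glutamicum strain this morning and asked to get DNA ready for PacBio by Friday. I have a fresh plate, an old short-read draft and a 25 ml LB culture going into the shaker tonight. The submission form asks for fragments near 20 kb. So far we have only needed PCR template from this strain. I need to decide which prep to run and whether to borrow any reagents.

Long reads come from molecules that survive lysis intact. Beads would probably leave me 2–8 kb, and detergents alone are unlikely to open these cells. I'll borrow Zymolyase, because although my bacterium lacks yeast glucan, the preparation carries protease besides glucanase. I'll put 30 units in 2 ml of SDS, Triton X-100 and Tween-80 buffer with DTT, then incubate the cells at 50°C for 30 minutes and 37°C for 3 hours. That should free roughly 20 kb DNA. Support is thin, so I'll compare an enzyme-free tube on a gel.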